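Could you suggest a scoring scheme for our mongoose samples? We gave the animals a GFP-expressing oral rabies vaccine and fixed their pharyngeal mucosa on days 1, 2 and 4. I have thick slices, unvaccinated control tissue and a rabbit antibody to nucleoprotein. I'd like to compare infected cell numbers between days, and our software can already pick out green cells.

Compare both markers on every day before trusting that software. In fox tonsils they agree initially, but from day 2 some nucleoprotein-rich cells lack GFP, so green counts understate later infection. The evidence is thin, and mongooses may differ.

Stain nucleoprotein in red, find foci in that channel, and count nucleated cells with cytoplasmic signal above unvaccinated and secondary-only controls. Then record their GFP and calculate the fraction lacking it for each day. If that fraction grows, let nucleoprotein define infection and keep GFP as a descriptive column.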